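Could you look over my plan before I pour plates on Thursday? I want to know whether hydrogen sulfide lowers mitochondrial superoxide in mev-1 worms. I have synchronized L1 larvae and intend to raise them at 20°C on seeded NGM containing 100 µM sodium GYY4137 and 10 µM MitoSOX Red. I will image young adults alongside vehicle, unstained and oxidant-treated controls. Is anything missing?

The most important change is to keep the donor and dye on separate plates. At these concentrations, GYY4137 can quench MitoSOX on the agar, leaving worms so dim that superoxide seems almost abolished. Your controls would miss this because none checks the dye in the donor's presence.

The evidence is limited and the chemistry unknown, so first test compatibility without worms. Prepare seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, using your planned mixing order and incubation time. Compare their color and fluorescence. Unoxidized dye is dim, so repeat the combinations in buffer with xanthine and xanthine oxidase to supply superoxide. Then calculate:

Retained signal = (dye with donor − donor alone) / (dye with vehicle − vehicle alone).

A value below one, beyond replicate variation, makes co-exposure unreliable.

Next, pilot this sequence, which is reasoned but not validated.

1. Raise the larvae to young adulthood at 20°C on donor or vehicle plates without dye.
2. Make identical donor-free staining plates for both groups, with 10 µM MitoSOX calculated over the whole plate volume.
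3. Wash the worms three times in M9 and stain them in darkness. Use the shortest time that lifts vehicle worms clearly above autofluorescence, since the donor's effect may fade.
4. Clear gut dye for one hour on seeded plates containing neither reagent.
5. Image at fixed settings and measure the terminal pharyngeal bulb in raw images.

To check carryover, give some control worms a brief donor exposure just before washing. They should stain like vehicle worms, although that cannot exclude interference from internalized donor. Measure membrane potential too, because depolarized mitochondria take up less probe. Suspect probe failure if fluorescence is near background, and confirm any decrease with a genetically encoded mitochondrial redox sensor.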